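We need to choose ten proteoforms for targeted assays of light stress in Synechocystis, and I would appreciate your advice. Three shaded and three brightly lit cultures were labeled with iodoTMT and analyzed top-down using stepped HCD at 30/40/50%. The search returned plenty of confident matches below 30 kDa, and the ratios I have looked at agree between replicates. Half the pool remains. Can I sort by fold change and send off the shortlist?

A shortlist drawn up now could miss most of your best markers. At those energies, intact proteins often fragment well enough to be identified without releasing measurable reporters. You may be ranking just a quarter of the cysteine-containing matches, and replicate agreement says nothing about the rest.

First, divide the number of cysteine-containing matches with six reporters by the total containing cysteine. If the fraction is low, rerun the remaining pool with two MS2 events per precursor, assigning sequences from CID at 25% and reading channels from HCD at 80% normalized energy. You should have approximately twice as many candidates to rank, although total matches will drop.

Then rank only the complete, cysteine-containing entries. Do not read an empty channel as biological absence, and treat ratios on cysteine-free entries as likely co-isolation.

Even the rerun may cover only three fifths of the taggable matches, so mark the others as unmeasured. The settings have not been widely optimized, so recalculate that fraction before paying for assay development.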